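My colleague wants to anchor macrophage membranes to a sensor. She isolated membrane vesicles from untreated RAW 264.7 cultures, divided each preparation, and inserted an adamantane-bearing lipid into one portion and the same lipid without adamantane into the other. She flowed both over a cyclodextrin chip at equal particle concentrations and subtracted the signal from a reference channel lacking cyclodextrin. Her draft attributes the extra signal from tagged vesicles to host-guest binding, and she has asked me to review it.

The usual approach is to subtract untagged from tagged binding, and its weakness is that tagging can change more than the available binding sites. Living RAW 264.7 cells fed Ac4ManNAda become activated, gaining CD11b, CD86 and F-actin and sticking more readily even where there is no cyclodextrin. Such experiments need soluble adamantane and plain sugar controls to help separate the cells' response from recognition.

Here, however, the adamantane went into vesicles that had already been isolated from untreated cultures. No living macrophage encountered it, and both portions began with the same membrane proteins. Activation cannot account for a difference between them, so her comparison stands.

She should finish the analysis as planned. For each injection, she should read the reference-subtracted response at the same time point, then calculate tagged minus control response within each preparation. The reference channel accounts for bulk signal and general stickiness, while the control lipid accounts for insertion. She can report the mean difference and its uncertainty across independent preparations as adamantane-dependent binding to the chip. I would request no further cell experiments.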